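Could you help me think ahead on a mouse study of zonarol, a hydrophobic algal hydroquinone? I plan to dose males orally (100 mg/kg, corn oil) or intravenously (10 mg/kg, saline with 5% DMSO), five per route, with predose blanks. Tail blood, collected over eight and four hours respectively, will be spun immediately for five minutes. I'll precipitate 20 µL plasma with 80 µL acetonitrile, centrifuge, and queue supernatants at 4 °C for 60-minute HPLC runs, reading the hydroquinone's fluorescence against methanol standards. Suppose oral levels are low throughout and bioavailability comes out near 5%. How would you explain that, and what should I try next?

Hydroquinones can oxidise, so I would first ask whether zonarol was lost during handling or in a queue lasting a few days. However, bioavailability is a ratio, and any fractional loss shared by both routes cancels. At 5%, your oral area under the curve is half the intravenous one, so the two sets contain broadly comparable concentrations in the same matrix. Making a true 50% look like 5% would require tenfold poorer recovery from the oral samples alone, which is implausible with identical, prompt precipitation and cold storage.

The chemistry offers better explanations. Zonarol's phenolic hydroxyls invite glucuronidation and sulfation in the gut wall and liver, and those conjugates will not appear in the parent peak. Poor water solubility may also limit absorption from the oil.

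I would accept that oral bioavailability is low, probably through first-pass metabolism, incomplete absorption or both. Next, treat plasma with β-glucuronidase and sulfatase, and measure zonarol in faeces. Abundant conjugates after oral dosing would favour metabolism, while few conjugates and much faecal parent would justify trying a self-emulsifying formulation.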